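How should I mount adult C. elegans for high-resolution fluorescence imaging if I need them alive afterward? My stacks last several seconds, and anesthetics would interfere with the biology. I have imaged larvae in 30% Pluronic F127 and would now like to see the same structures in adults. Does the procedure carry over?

It carries over only if you also squash the adults to half their diameter or slightly less. They crawl through the gel at around 120 µm per five seconds. Spacers of 40 µm merely slow that to about 24 µm, whereas 30 µm spacers create enough friction with the glass to give 1–2 µm.

For adults 60–80 µm wide, put 30 µm polystyrene beads in 30% w/v F127 at 4°C. For other widths, try beads 0.4–0.5 times the width, though that is an extrapolation. Pick about ten worms into 10 µL of buffer, then dab the mixture around them and onto a coverslip. Press it evenly onto one layer of beads within two minutes, and let it set at room temperature.

It looks harsh, but they cope well with ten minutes. Recover them by dissolving the gel in buffer. The nose keeps moving, so you cannot image it this way.

People's results are mixed, so film several worms at intervals matching your stack time, and check recovered animals against unmounted ones.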